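Two samples can differ simply because they draw on a population's subgroups in different proportions.

In mosaic fruit fly wings, for example, slow-growing mutant cells occupy less of the developing tissue in males than in females. The reason is unknown. If larvae go unsexed, a treatment group with extra females looks rescued. Comparing within one sex removes the illusion.

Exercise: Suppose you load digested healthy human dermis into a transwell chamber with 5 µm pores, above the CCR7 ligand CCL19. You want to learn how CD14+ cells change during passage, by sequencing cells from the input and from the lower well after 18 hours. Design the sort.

Solution: Cell subsets correspond to the sexes, and the two wells to the groups. The imbalance here would be systematic, because the chamber favours responsive cells, so more replicates won't remove it. Genes those cells already expressed would appear induced by passage.

With dermal explants, CD14+CD1c+ dendritic cells can account for nearly all CD14+ emigrants, while CD1c− macrophages, which have little CCR7, stay behind. Laboratories report differing results, and a transwell may behave differently, so first stain the input and both compartments to see which subsets cross. If the same split appears, remove autofluorescent cells and sort CD14+CD1c+ cells from both input and lower well, setting each boundary with its own fluorescence-minus-one control.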